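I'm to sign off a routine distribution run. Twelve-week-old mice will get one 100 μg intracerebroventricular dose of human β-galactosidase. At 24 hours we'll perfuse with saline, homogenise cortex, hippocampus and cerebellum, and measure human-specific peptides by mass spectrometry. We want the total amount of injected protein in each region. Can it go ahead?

The obvious worry is background from mouse enzyme, but the human-specific peptides dispose of that.

I'm more interested in the single early deadline, because whatever is still under way at a deadline gets recorded as failure. Sulfonamide-resistant bacteria are missed like that when plates are read at two days, before their slow colonies show. With this enzyme, next-day staining misses hippocampal neurons that would be positive at 48 hours.

But the signal has to depend on the slow step, here accumulation inside neurons. Mine doesn't. A homogenate counts protein whether it lies beside vessels, between cells or within them, and regional totals are all we intend to claim. Mass spectrometry finds this enzyme throughout the brain within a day, so I'll book the 24-hour collection as written.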